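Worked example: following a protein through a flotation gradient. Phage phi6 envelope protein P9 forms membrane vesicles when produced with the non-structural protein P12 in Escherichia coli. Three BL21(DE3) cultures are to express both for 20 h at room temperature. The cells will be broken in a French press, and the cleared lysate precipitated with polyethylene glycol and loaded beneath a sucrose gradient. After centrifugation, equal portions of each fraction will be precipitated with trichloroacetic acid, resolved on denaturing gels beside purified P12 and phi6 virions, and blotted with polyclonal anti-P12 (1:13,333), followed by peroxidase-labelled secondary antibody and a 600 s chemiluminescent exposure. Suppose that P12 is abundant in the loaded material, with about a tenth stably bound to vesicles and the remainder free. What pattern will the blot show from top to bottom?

In a flotation gradient, the sample starts in dense sucrose at the bottom. Lipid-rich vesicles rise until they reach their buoyant density, carrying stably bound protein with them. Free protein is denser than the sucrose and stays in the loading zone, spreading only slightly by diffusion, while any aggregates move towards the pellet. About a tenth of the P12 should therefore rise and nine tenths remain behind.

One concern is that trichloroacetic acid precipitates collect poorly from dense sucrose, which would under-represent the bottom fractions. Assuming similar numbers of fractions in each zone, recovery there would have to be roughly ninefold worse to erase the difference. Diluting the fractions before precipitation makes such a loss unlikely.

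The 600 s exposure could also saturate the strongest bands, making the floated share look larger than it is. This is plausible for an abundant protein, but it affects the apparent ratio and leaves the positions of the bands unchanged. A shorter exposure alongside a dilution series of purified P12 would be needed for quantification.

From top to bottom, the blot should show little or no signal above the vesicles, a modest P12 band at roughly 20 kDa in the light fractions containing the P9 vesicles, little signal in the intervening fractions, and much stronger bands in the bottom loading fractions, perhaps with a short upward tail. Summed over each zone, the floated and bottom signals should be roughly 1:9 within the linear range of detection. Purified P12 will mark the band position, while the virion lane should be essentially blank because P12 is non-structural. P9 itself will not be detected by this antibody.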